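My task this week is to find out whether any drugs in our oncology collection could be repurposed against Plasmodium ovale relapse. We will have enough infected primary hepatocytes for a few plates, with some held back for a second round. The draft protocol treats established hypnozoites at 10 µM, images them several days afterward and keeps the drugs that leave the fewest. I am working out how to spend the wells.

Cancer drugs may well harm hepatocytes at 10 µM, and I should not assume their parasites vanish with them. In vivax cultures, toxic doses often stop damaged hypnozoites from being cleared, so a selective drug can score worse at a high dose than a low one. I will add 1 µM where possible and count host nuclei everywhere. My reserve wells will cover hundredfold and tenfold dilutions of drugs that cut nuclei by around 20% or more, including those with undiminished parasites. I need to verify this pattern in ovale by plotting both counts against dose.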